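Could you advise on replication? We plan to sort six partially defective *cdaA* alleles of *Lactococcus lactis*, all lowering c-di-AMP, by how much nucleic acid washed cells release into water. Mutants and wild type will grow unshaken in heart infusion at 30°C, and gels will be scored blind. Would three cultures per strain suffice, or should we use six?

First consider what every replicate will experience before testing. Earlier conditions leave lasting states in living material, and repetition reproduces their effects. Mature brain organoid slices floated for days can fail to attach to glass, possibly because they heal over.

Your equivalent is heart infusion, which can leave these mutants fairly water-resistant, probably through turgor. Six replicates might consistently misclassify fragile strains as normal.

Switch the final culture to unsalted glucose-yeast extract broth, which brings out the defect. Each litre takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4. Dilute glucose-M17 starters 1:100 and harvest near OD600 0.5. No effect size is established, so pilot three independent cultures per strain before fixing the number, adding 0.05–0.2 M NaCl only to separate rescue controls.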